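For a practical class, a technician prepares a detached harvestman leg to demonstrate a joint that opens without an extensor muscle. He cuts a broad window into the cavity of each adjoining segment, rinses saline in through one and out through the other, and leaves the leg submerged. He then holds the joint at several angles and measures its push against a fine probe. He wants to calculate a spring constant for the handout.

Check first whether fluid can leave the joint, because the probe feels tissue recoil plus any internal pressure. Pressure contributes when a narrow leg base retains hemolymph and bending squeezes it, even after detachment. Here saline passes freely through two windows, so that term vanishes.

The ordinary calculation follows. Force F at perpendicular distance r from the hinge gives torque Fr. Tissue bent Δθ radians from rest supplies kΔθ. At balance, Fr = kΔθ, so he should plot Fr against Δθ and take the straight portion's slope as k.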